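Seeing an extra peak where unfinished ribosomes sediment, one might hastily conclude that a drug blocks their assembly. Yet bacteria held for hours in the cold with vancomycin, which attacks the cell wall, can yield a particle at that position, possibly through lysis. A separation reports how material travels, and different materials can travel alike.

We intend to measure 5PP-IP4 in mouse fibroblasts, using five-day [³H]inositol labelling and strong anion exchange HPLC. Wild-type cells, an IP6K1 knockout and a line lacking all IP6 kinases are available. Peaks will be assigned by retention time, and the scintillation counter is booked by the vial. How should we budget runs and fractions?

Retention time is as ambiguous as sedimentation. A hidden companion would inflate every wild-type replicate, however many we bought. In a pyrophosphate-rich human line, complete kinase loss removes much of the peak but leaves an unidentified remnant, while the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak grows. Fibroblasts may differ, so the budget should allow us to find out.

Book at least three paired runs of wild type and the complete knockout, since single knockouts retain kinase activity. Add standards for both minor peaks, and spend enough vials there to integrate them separately. After lipid normalisation, one minus the knockout-to-wild-type ratio estimates the kinase-dependent share, although it will run low if the contaminant rises.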